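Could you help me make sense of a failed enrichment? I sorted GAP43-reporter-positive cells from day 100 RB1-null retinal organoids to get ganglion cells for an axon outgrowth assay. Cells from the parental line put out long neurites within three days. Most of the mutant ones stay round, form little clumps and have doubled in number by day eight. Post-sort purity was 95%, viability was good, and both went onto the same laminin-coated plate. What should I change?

I'd change the sort first, because you've most likely collected proliferating cone precursors. In RB1-null organoids these can express ganglion markers, including GAP43 and SNCG, so a reporter that works in the parental line can select different cells in the mutant. By day 100, ganglion cells are declining while RB1-null cone precursors are expanding, and round cells that clump and multiply fit the latter well. Your 95% purity only shows that they carry the reporter signal, and the parental outgrowth clears the laminin.

To check, fix some cells a few hours after plating and others on day three, following a two-hour pulse of 10 µM EdU. Stain for CRX together with BRN3A or RBPMS, so you can read both in the same cell, and a parallel well for CRX and RXRG. You can also stain your existing clumps now. CRX-positive cycling cells point to cone precursors even if they carry a ganglion marker, though RXRG alone won't, since ganglion cells express it too. EdU in cells with ganglion markers and no CRX could mean true ganglion cells that fail to leave the cycle. Before concluding that, or if neither fits, try VSX2 and SOX2 for progenitors.

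Next time, sort both lines at about day 50 to 70, when ganglion cells are plentiful and overgrowth should be less advanced. Take the brightest reporter cells that are also CD90-positive, and stain an aliquot as above to validate that gate in each genotype, since CD90 isn't perfectly specific either. Plate sparsely, around 10,000 to 20,000 cells per square centimeter, and measure at 48 to 72 hours, before dividing cells take over. Score only ganglion-marker-positive, CRX-negative cells, reporting both the fraction with neurites and the longest neurite, across three differentiations. I'd avoid AraC, because it would also kill any cycling mutant ganglion cells and bias the comparison.

If yields are too low, plate organoid explants and measure SNCG-positive axons traced to CRX-negative cell bodies, or move to a POU4F2 reporter for a longer project, first checking that POU4F2 stays off in mutant cone precursors. Should verified mutant ganglion cells still stay round, you may have a real outgrowth phenotype, provided cleaved caspase-3 shows they aren't simply dying.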